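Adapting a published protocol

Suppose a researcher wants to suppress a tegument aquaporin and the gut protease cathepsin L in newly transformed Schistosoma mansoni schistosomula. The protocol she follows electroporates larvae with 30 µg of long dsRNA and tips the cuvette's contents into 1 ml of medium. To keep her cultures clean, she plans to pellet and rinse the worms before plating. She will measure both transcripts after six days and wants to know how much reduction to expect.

The original protocol contains two treatments. One is the pulse, and the other is a soak in the 30 µg/ml of dsRNA carried over from the cuvette. The soak accounts for most of the silencing, and her rinse would abolish it. Ingestion is the likely, though unproven, route, as dsRNA reaches the gut very soon after transformation.

With the rinse, she should expect to lose about half of the tegument transcript and little or none of the gut transcript, perhaps 15% at most. With soaking alone, she can expect to lose more than three quarters of each.

She should therefore dispense with the electroporator and maintain about 400 larvae in 1 ml of Basch Medium 169, supplemented with 5% serum and 30 µg/ml dsRNA, until harvest.

Laboratories do not all agree on this, so a local check is worthwhile. She can compare soaking, pulsing then soaking, pulsing then rinsing, and pulsing before dsRNA is added, pairing each with an irrelevant dsRNA. Older worms, siRNA and different pulse settings each require a fresh comparison.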